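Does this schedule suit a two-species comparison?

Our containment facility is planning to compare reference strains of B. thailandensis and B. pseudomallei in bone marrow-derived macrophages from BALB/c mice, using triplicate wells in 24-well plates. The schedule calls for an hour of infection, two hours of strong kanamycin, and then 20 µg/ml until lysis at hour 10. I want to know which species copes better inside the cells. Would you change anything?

**Best answer:** Drop the 20 µg/ml. Although it barely kills in medium, seven hours of it in these macrophage cultures lowers both species' counts and makes the more sensitive B. thailandensis look like the weaker survivor. Without it, the two multiply similarly, so identical dosing gives you a misleading comparison.

After your two-hour kill, wash thoroughly and switch to antibiotic-free medium. Plate lysates at hours 3 and 10, and plate the supernatants too, to catch regrowth outside the cells. Compare the species on their drug-free increase from hour 3.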